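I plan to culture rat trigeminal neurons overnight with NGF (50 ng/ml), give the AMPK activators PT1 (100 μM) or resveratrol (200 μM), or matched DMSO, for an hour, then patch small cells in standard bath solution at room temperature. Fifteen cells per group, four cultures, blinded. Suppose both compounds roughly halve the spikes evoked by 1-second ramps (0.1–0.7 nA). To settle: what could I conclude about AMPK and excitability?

I first ask what separates treated cells from controls besides AMPK activity. NGF, DMSO and recording temperature are matched, but direct sodium channel block wouldn't cancel, and resveratrol can inhibit sodium currents at this concentration. However, these cells are pretreated and then patched in standard bath, which I take to be drug-free. Reversible block should largely wash away, whereas changes in phosphorylation or translation can persist. To explain the whole result, two structurally unrelated compounds would both need to leave enough block after washing to halve firing. Some retained resveratrol is plausible, but I doubt that for both.

I also wonder whether treatment leaves cells leaky or unhealthy, so that the same ramp depolarises them less. An hour is short, and damage sufficient to halve firing should be apparent in the resting potential and input resistance already being recorded.

I would conclude that both activators reduce the excitability of small, NGF-treated trigeminal neurons, with AMPK activation the likeliest shared cause. Their agreement supports that reading without proving that AMPK is required, which would take loss of the effect after AMPK knockdown. It also doesn't show that NGF's sensitisation was specifically reversed, since every group received NGF.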